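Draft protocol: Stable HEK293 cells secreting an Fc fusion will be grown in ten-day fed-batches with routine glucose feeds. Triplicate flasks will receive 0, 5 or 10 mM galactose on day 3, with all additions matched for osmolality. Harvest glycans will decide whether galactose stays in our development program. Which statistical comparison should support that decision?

Comments: Osmotic differences would be the standard criticism, but the additions are matched. However, the decision rests on a small supplement given amid an abundant, similar nutrient. Such tests can understate a response, possibly because the supplement stays comparatively scarce. No statistical method would then stop you from wrongly rejecting galactose.

In CHO cultures, galactose can do little as a bolus yet work when it displaces much of the fed glucose. Even there, labs differ and the cause is unsettled, so for HEK293 this is a suspicion to test.

1. Add flasks with 10, 21, 42 and 83% of the glucose replaced, mole for mole, at every sugar feed.
2. Give companion flasks the same galactose schedule plus full glucose, to distinguish ratio from dose and timing.
3. Monitor viability and glucose, reducing any fraction that exhausts the glucose.
4. Compare each arm with glucose-only controls using confidence intervals, and reject galactose only if replacement also gives no useful shift.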